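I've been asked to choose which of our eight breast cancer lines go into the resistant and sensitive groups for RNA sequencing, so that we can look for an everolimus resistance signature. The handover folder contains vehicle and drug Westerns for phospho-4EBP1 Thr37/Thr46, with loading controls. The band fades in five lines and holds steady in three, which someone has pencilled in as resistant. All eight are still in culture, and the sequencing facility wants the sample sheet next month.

This antibody binds 4EBP1 whether one or both threonines carry phosphate. If everolimus turns double into single, the band can survive a strong response. Its fold change is roughly f × single fold change + (1 − f) × double fold change, where f is the single form's share of baseline signal. My "resistant" group could therefore contain responders, which would spoil the signature. I need each form measured before I assign anything.

First I'll pick a protease that spares the epitope and leaves both sites on one peptide. I'll list expected masses, including missed cleavages, adding 79.97 Da per phosphate.

Next I'll SILAC-label each line, give light cells vehicle and heavy cells drug, and mix equal protein amounts. I'll denature, reduce, alkylate and digest 200 µg, then desalt on C18.

The blotting antibody, covalently attached to magnetic beads, will collect both forms overnight at 4°C. Separate beads will collect an unmodified 4EBP1 peptide. I'll wash with PBS, 10 mM ammonium bicarbonate and water, then elute as small MALDI spots with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid.

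After confirming identities in reflector mode, I'll quantify in linear mode. With Lys8/Arg10, partners differ by 8 Da per lysine plus 10 Da per arginine. The number I need for each form is its heavy/light ratio divided by that of the unmodified peptide. Comparing heights between forms won't give occupancy, because capture and ionisation can differ.

I'll repeat captures to gauge scatter, check that missed-cleavage versions agree, and make sure a label swap inverts the raw ratios.

Evidence for this masking is limited, so I'll blot the unmixed lysates alongside. Any line whose double form clearly drops is responding at 4EBP1 and cannot be called resistant on its band. The sample sheet will wait for those ratios and a check of growth under drug.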